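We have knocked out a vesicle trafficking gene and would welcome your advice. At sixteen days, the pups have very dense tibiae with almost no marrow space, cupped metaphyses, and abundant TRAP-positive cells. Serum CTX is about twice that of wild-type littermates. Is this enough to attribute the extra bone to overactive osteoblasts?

No. CTX can be that high when osteoclasts scarcely work, probably because the extra surface supports so many. A trafficking defect may also lower TRAP secretion, making correction by TRAcP 5b unreliable. Test the cells themselves.

1. Harvest spleens now from about six pups per genotype, since mutants lack usable marrow and may not survive weaning.
2. Plate one million splenocytes per well in mineral-coated 24-well plates with 25 ng/ml M-CSF and 50 ng/ml RANKL. Feed every other day for seven days. Run longer cultures on bone slices, measuring medium CTX for collagen breakdown.
3. Count multinucleated TRAP-positive cells in parallel wells. Clear the assay wells with 10% bleach, and calculate resorbed area per osteoclast for each pup.
4. Compare the confidence interval of the knockout/wild-type ratio with a margin preselected from wild-type variability. Provided osteoclasts formed, an interval below it establishes defective resorption. Add pups if it overlaps. If it lies above on bone, test formation with calcein.

Those cupped metaphyses also warrant measuring calcium, parathyroid hormone, and gastric pH, because impaired stomach acid secretion can superimpose rickets.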